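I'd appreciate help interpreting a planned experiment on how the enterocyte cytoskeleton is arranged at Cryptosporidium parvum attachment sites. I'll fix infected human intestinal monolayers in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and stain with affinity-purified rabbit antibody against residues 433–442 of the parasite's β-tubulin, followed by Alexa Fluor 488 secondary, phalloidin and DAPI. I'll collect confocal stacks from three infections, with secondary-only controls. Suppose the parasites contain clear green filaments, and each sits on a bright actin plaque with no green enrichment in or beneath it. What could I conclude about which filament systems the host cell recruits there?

The absence of green at the plaque is informative only if the antibody can see host microtubules. Residues 433–442 lie in the acidic C-terminal tail of β-tubulin, a protein of roughly 445 residues. Although the folded body is highly conserved, this tail differs greatly between species and isotypes. An antibody epitope spans roughly five to eight residues, so a few substitutions in a ten-residue peptide can abolish binding, and affinity purification selects for the parasite sequence. Missing one minor human isotype would hardly matter, because isotypes copolymerise. Here the antibody probably misses all of them.

The amounts involved provide a check. An epithelial cell contains roughly 10–20 μM tubulin, much of it assembled into hundreds of microtubules. A cross-reacting antibody should therefore reveal an extensive network throughout every cell, infected or not. Green filaments confined to parasites show that the staining works on parasite tubulin, while secondary-only controls say nothing about recognition of the human protein.

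Resolution is a smaller concern. The plaque is a few micrometres wide and less than about a micrometre thick, against an axial resolution of roughly 0.7 μm, so parasite and host signals can blur together. However, apicomplexan actin forms short filaments that stain poorly with phalloidin, so a bright plaque beneath the parasite is reasonably assigned to the host.

The supported conclusion is that host F-actin accumulates at attachment sites and that the parasites contain microtubules. It does not follow that the host recruits actin alone or excludes microtubules, because the green channel would probably look the same whether they were recruited or not. Intermediate filaments were not probed at all. Testing microtubule recruitment requires an antibody validated on human tubulin, in a separate channel, with warm fixation and a visible network in uninfected cells. The parasite antibody can then identify the parasite's contribution, and a keratin stain can address intermediate filaments.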